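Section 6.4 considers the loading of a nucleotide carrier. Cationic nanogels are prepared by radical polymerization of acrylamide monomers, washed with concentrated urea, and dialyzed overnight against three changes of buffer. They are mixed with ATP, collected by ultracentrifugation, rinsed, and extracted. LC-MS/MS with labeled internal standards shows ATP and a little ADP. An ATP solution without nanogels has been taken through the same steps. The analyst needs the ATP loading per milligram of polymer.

The choice of blank depends on where the analyte could have come from. A recombinant protein is made in cytoplasm rich in ATP and ADP, and it may retain some of both even after denaturation and long dialysis. Such a material needs a separate extraction without added ATP, because a blank that omits the material also omits whatever it brought along.

These nanogels have had similar washes, but they were polymerized from synthetic monomers. Their first contact with nucleotide was the loading step. The ATP solution processed without nanogels is therefore the appropriate blank, and the ordinary calculation applies:

Loading = (moles of ATP in the nanogel extract − moles of ATP in the blank)/milligrams of polymer recovered.

Calculate this for each replicate and report the mean and spread. Resolve ATP from ADP on the column, since ATP can fragment to ADP in the ion source. Any true ADP derives from the added ATP, as an impurity or a hydrolysis product. Rinsing may release some cargo, so the value is a minimum estimate of the original loading.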